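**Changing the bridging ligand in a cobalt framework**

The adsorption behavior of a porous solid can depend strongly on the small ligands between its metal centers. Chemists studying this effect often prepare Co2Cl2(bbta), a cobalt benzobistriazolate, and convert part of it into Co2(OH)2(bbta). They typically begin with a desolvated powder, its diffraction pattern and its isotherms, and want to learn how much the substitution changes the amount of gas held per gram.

Immerse the chloride framework in three successive portions of 1 M aqueous ammonia at room temperature, giving each about 24 hours and using 1 mL per milligram of solid. Follow with daily changes of water for three days, or longer if the washings are still basic. Rinse with methanol, evacuate at 160 °C for 12 hours, and keep the product under nitrogen.

A weak base acts as a reservoir. It maintains only a few millimolar hydroxide while replacing whatever reacts, and the large, renewed volume draws chloride away. Potassium hydroxide, although it has precedent, presents all its hydroxide at once and can yield significant Co(OH)2, probably by detaching cobalt from the linker. Uptake then falls roughly in proportion to the impurity's share of the mass, even though chloride has disappeared and framework reflections persist.

This preference rests on modest evidence, and laboratories have not had uniform results. Establish for each sample both the extent of exchange, by chlorine analysis, and the purity, by searching the diffraction pattern for Co(OH)2 and measuring carbon and nitrogen.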